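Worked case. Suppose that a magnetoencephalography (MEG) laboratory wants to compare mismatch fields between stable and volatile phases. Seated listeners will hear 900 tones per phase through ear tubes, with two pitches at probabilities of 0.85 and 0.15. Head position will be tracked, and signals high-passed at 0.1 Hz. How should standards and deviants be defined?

The laboratory is asking how much an effect changes. Any such estimate combines four noisy means, so an inclusion rule that leaves enough observations for the effect itself can leave too few for the change.

Here inclusion depends on how many identical tones must come first. The customary five leaves about 60 deviants per phase, each carrying slow drift. In lightly filtered EEG, that count shows the mismatch clearly but can conceal its dependence on phase. MEG has different noise, so a similar false negative is a suspicion to check.

Prespecify two identical predecessors, giving about 115 deviants per phase, and use each run's third tone as the standard. Count the four cells in the actual sequence, estimate single-trial noise σ from a pilot, and calculate σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄) under both rules. The two-tone error should be about 25% lower. Report the five-tone estimate as secondary.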